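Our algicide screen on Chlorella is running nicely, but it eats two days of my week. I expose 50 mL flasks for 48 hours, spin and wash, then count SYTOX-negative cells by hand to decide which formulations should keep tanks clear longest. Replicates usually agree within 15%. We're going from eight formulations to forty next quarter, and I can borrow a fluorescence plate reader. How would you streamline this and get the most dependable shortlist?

I'd move to 96-well plates and rank formulations by how long they prevent regrowth, using chlorophyll fluorescence. Your counts are reproducible, but SYTOX reports membrane damage at 48 hours. Intact cells may never divide again, while a few survivors can turn a tank green, so your current ranking may not predict lasting control.

1. Seed 200 µL of exponentially growing culture at about 100,000 cells/mL in black, clear-bottom plates, ideally in filtered tank water with nutrients. Fill the perimeter with water and keep your usual light and temperature.
2. Test four doses, such as 0.25, 0.5, 1 and 2 times the intended rate, in triplicate. Forty formulations need about ten plates, including untreated, solvent and reference algicide controls on each. Add cell-free formulation blanks to catch optical interference.
3. Resuspend and read at about 440 nm excitation and 680 nm emission on day 0, then three times weekly for two weeks. Check linearity with a dilution series and fix the gain. Photosynthesis inhibitors can raise fluorescence per cell, so trust the growth curve over early readings.
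4. At 48 hours, transfer 5 µL into 195 µL of fresh medium and follow these plates too, keeping clear wells a few extra weeks in case recovery is slow. Regrowth only after dilution means suppression rather than killing. Carryover can still inhibit, and a small transfer can miss rare survivors, so confirm apparent kills by washing and plating on agar.
5. Rank by days to reach a fixed threshold, such as five times the starting signal, breaking ties by lowest effective dose. Record how many wells regrow at each dose, and score the rest as "no regrowth by day 14". Add fresh algae to clear exposure wells on day 14 and follow another week to test residual protection.

Run your current eight this way first, alongside the flasks, to see whether the two rankings agree. Then screen all forty twice from independent cultures, and take the best five or six into small tanks with realistic water changes, since plastic can absorb some actives. Use several tanks each, because when survivors are scarce, one may stay clear while another turns green.

If the reader is only occasionally available, OD750 on an absorbance reader works with denser cultures, and photographs on a light box will catch greening. Keep SYTOX for finalists where speed of kill matters.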